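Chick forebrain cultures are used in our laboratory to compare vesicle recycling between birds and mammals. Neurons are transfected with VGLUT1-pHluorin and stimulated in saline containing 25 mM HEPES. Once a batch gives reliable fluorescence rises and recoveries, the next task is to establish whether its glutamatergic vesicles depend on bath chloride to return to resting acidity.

The usual first attempt is a gluconate swap at unchanged HEPES. This falls short because low chloride can let trapped buffer dictate final pH.

1. Test chloride, gluconate and methanesulfonate in both 5 and 25 mM HEPES, since less buffer or a non-buffering substitute may abolish an apparent block.
2. Apply pH 5.25 MES saline immediately after stimulation and fit the protected decay, because slowing can remain despite full recovery.
3. Report as chloride effects only those shared across substitutes and buffer levels. The evidence is sparse and mammalian, so chick neurons need this check.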